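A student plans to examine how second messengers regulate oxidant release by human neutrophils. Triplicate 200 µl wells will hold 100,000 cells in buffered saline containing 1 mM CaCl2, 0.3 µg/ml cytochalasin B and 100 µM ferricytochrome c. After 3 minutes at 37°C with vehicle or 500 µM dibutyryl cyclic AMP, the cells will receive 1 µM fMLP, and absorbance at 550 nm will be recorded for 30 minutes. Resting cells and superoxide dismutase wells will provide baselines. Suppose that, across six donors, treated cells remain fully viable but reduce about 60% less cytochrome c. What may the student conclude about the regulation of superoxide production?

Dibutyryl cyclic AMP releases butyrate as it is activated, so it is fair to ask whether that by-product could cause the inhibition. It would have to remove over half of a burst that is largely finished within minutes of adding fMLP. Butyrate's effects through histone deacetylase inhibition and gene expression generally take hours. It can act quickly through the neutrophil receptor FFAR2, but that tends to prime or activate the cells, and only a small fraction of the 500 µM analogue should be hydrolysed in this time. Cyclic AMP, by contrast, is an established, rapid brake on fMLP signalling. Butyrate is therefore an unlikely explanation, and a sodium butyrate well would be optional confirmation.

The readout should also hold up. Each well contains 20 nmol of cytochrome c, against roughly a few nanomoles of superoxide expected, and the dismutase wells establish specificity.

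The student may conclude that the analogue suppresses fMLP-stimulated extracellular superoxide release by about 60%, after baseline subtraction, in cytochalasin-treated neutrophils without killing them. This supports cyclic AMP as a negative regulator of that response. It does not establish that protein kinase A is the mediator, or whether the target is receptor signalling or the oxidase itself.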